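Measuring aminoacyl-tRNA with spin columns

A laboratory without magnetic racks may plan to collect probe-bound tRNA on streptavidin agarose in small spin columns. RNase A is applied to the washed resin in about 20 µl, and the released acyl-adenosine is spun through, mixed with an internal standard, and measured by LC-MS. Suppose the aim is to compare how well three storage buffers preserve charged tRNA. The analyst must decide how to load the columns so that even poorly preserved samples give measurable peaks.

The signal from an on-bead digest depends on the quantity of beads as well as the quantity of charged tRNA. For E. coli phenylalanine tRNA on one magnetic product, doubling beads that can already bind all the probe cuts the signal by about 60%. The cause is unknown, and a standard added after bead removal cannot compensate. Whether agarose behaves likewise is an open question, so a generously packed column should not be assumed harmless.

Divide the amount of probe by the resin's rated capacity to find the quantity that just covers it. Prepare replicate columns with that quantity and with twice as much, and load equal portions of one RNA preparation. Record each recovered volume and add standard to a fixed aliquot. Then calculate:

Normalized signal = (summed 2′ and 3′ areas / standard area) × (recovered volume / aliquot volume).

Retain the resin quantity that scores higher. Where peaks remain weak, increase the RNA and check that they grow. Use the same resin quantity and RNA input for all three buffers, so that differences in packing cannot pass for differences in preservation.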